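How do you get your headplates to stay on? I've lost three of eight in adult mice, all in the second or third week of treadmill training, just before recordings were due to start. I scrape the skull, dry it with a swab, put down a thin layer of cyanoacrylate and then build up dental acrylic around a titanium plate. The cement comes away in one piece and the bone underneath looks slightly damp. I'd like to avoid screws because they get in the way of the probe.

Your bond is most likely failing at the bone, as moisture and regrowing tissue creep under the cyanoacrylate. I'd switch to an adhesive resin cement such as Super-Bond C&B or C&B Metabond, which routinely holds for months without screws.

1. Expose as much skull as you can, including the interparietal bone. Remove all periosteum right to the edges, since remnants regrow under the cap.
2. Stop every bleeding point, rinse, and dry with air, as a swab leaves a film. Wait a couple of minutes and check under the microscope that the bone stays matt, especially along the sutures.
3. Seal the skin edges down with a little Vetbond to keep fluid out, leaving the bonding area bare.
4. Lightly crosshatch the bone with a scalpel. Apply the kit's dentine activator for about 10 to 30 seconds, then rinse and dry thoroughly again.
5. Roughen the plate and clean it with ethanol. Mix the cement in a chilled dish, coat all the exposed bone while it's runny, and seat the plate close to the skull. Keep a thin, clear layer over the future craniotomy.
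6. Cement over the plate's inner edges and leave it undisturbed for ten minutes. Ordinary acrylic is fine on top.
7. Allow a week of recovery, then build up from five or ten minutes of fixation a day.

The failed caps can help you check the cause. A smooth underside or a film of tissue points to poor preparation or seepage. Pus, smell or soft bone suggests infection, which needs your vet and a review of asepsis. Bone stuck to the cement suggests overload. In any case, check that the clamps don't twist the plate and that the mouse isn't fixed so low that it can push hard against it.

If you can't get that cement, a light-cured dental adhesive such as OptiBond under flowable composite also works well. Should losses continue, one small screw in the opposite interparietal region usually clears the probe.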